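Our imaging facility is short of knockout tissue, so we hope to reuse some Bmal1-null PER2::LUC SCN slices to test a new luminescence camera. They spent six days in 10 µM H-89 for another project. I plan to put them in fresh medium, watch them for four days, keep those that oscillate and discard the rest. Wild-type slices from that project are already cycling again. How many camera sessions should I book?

Wait before booking or discarding anything. After days in H-89, most Bmal1-null slices restart only after a second medium change, even though the drug is reversible and wild types recover at once. Your screen could throw away usable tissue.

After your four days, transfer the inserts into fresh, warm, drug-free medium with luciferin again, and record for at least another week. Book sessions for slices showing repeated peaks, even irregular ones. This behavior is not widely documented, so note how many of yours resume after each change.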